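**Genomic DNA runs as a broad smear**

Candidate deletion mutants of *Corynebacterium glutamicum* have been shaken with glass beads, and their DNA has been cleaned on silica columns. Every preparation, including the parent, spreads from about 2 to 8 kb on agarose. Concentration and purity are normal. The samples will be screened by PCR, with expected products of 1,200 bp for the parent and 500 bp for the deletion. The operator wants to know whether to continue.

**Cause.** Beads normally shear DNA to this range. That matters when fragments near 20 kb are required, in which case a digest with detergents, DTT and the protease-containing yeast reagent Zymolyase is worth trying. Here the longest target is only 1,200 bp, so plenty of template molecules span both primer sites.

**Action.** Continue without re-extracting. Set up the standard PCR with parental and no-template controls, and score candidates by product size. If the parent fails to amplify, check the primers, annealing temperature and inhibitor carryover.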